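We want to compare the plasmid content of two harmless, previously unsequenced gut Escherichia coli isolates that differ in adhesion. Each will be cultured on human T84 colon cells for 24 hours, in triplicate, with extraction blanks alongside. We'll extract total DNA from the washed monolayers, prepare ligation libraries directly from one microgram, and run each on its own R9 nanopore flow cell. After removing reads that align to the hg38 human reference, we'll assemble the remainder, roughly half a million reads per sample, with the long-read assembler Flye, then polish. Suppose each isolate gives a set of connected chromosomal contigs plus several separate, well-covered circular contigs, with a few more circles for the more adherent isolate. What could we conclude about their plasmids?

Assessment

A separate, well-covered circle looks like a plasmid, but what else could produce one? Flye closes a contig when reads lead from its end back to its beginning. A circular molecule does that, and so does a tandem repeat, so I need to consider everything in the extract.

Much of the DNA will be human. Does filtering remove it all? Mitochondrial DNA and most amplified cancer genes should align to hg38 and disappear. However, hg38 represents satellite arrays incompletely, T84 has its own variants, and noisy R9 reads from repeats can fail to align. Even a small escaping fraction could collapse into deeply covered circles unconnected to the bacterial chromosome. They could recur in every replicate, while extraction blanks, containing no T84 cells, would stay clean.

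Do the bacterial genomes stay unchanged for 24 hours? Gut E. coli commonly carry prophages, which can excise, circularize and replicate in stressed cells. If one cell in a hundred makes a hundred copies, that adds as much coverage as the chromosome has. So even a truly bacterial circle need not be a plasmid.

Could adhesion itself shift the count? Washing retains more of the adherent isolate, changing both bacterial depth and the human share of reads, and thus which circles assemble. Overall depth probably suffices if the chromosome assembles well. But ligation needs free DNA ends, so small plasmids that survive extraction intact can be badly underrepresented. The count could therefore err in either direction.

I would conclude only that these are candidate plasmids, with no demonstrated difference in number or link to adhesion. I am confident of that limit, though unsure how many circles will prove misleading. First, I would identify each circle by checking for tandem repeats, matches to a complete human assembly, phage genes and plasmid replication genes. Second, I would confirm the survivors by sequencing each isolate grown without human cells, using a transposase library that captures intact circles.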